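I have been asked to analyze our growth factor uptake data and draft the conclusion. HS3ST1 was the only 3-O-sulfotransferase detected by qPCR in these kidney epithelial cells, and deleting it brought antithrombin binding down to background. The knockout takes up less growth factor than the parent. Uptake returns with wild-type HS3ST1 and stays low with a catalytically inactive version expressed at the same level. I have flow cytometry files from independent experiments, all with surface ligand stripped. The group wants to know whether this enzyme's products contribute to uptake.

Does the answer depend on how much 3-O-sulfate is left? It would if uptake had stayed level and we wanted to call the modification unnecessary, or if we meant to describe the cells as free of it. Antithrombin sees only certain motifs, and a negative qPCR does not exclude an enzyme's products, so those claims would need more evidence.

Here, however, uptake fell and only the active enzyme brought it back. We are asking whether that enzyme's products contribute. Whatever other structures survive in the knockout, they cannot undo that result. The ordinary knockout and rescue analysis is the right one, and I will proceed as follows.

1. I will gate live single cells in the same way for the parent, the knockout and both add-back lines.
2. I will subtract each line's no-ligand median fluorescence from its median with ligand, so that differences in autofluorescence do not count as uptake.
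3. Within each experiment, I will divide every corrected value by the corrected parental value. This puts different days on a common scale for plotting.
4. Using the corrected values and matching by experiment, I will compare knockout with parent, and active with inactive add-back. Independent experiments are my replicates. The second comparison matters most, because it ties the effect to catalysis and argues against a clonal quirk or an off-target edit.
5. I will show every replicate, give effect sizes with confidence intervals, and place the expression and antithrombin data alongside them. The staining does its job here by confirming the loss of a known HS3ST1 product.

My draft will read, "Deleting HS3ST1 reduced growth factor uptake, and rescue required catalytic activity, indicating that HS3ST1-modified heparan sulfate contributes to uptake." That sentence needs no structural analysis, so I can send it to the group once the figure is finished.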